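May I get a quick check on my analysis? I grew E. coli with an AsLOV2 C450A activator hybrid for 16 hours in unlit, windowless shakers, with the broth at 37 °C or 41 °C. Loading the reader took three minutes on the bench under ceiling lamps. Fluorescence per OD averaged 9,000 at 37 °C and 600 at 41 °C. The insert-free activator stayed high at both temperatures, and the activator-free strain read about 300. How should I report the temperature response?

Report it as 15-fold thermal repression. Light becomes a concern for C450A when cultures spend hours under blue illumination, which can switch the hybrid off and depress the active reference. Yours grew in darkness. Three minutes of room light just before reading should have little effect on reporter that accumulated overnight, so the ordinary calculation applies.

Divide each culture's fluorescence by its OD, as you have done, and then divide the 37 °C value by the 41 °C value: 9,000/600 = 15. Calculate that ratio for each independent replicate pair to show its spread.

Plot both controls beside the hybrid. The warm cultures approach the background of 300, while the insert-free activator remains high, which supports heat inactivation caused by the insert. State that the ratio was calculated without subtracting the activator-free background, and give the temperatures, growth time and dark incubation in your methods. You do not need a light correction or a repeat experiment.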